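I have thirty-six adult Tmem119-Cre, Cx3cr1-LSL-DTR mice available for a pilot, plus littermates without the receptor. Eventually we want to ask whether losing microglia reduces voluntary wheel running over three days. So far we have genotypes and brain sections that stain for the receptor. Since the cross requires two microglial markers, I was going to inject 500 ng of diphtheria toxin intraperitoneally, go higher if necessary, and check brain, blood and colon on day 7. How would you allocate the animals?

Spread them over four doses and three harvests, with three mice in each combination. Use 0, 50, 150 and 500 ng, collect on days 1, 3 and 7, and treat receptor-negative littermates alongside.

Above all, collect lung, plus any other organ where expression data show both drivers. Lung interstitial macrophages satisfy your two-marker requirement. Expect 50 ng to remove most of them within a day while sparing microglia, with recovery by about day 7. Reducing microglia takes very roughly ten times more, so your original plan would probably cause lung depletion without detecting it.

From live CD45-positive lung cells, set aside F4/80-positive, CD11c-high alveolar macrophages, whose abundance can hide the loss. Gate low-side-scatter cells expressing CD11b and F4/80, then distinguish CD64-positive interstitial macrophages from CD64-negative monocytes. Compare absolute numbers, and escalate only if microglial loss is inadequate.

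Unless some dose affects microglia alone, give wheels to a low-dose group too, after verifying lung depletion and intact microglia across those three days. Whether lung macrophage loss alters running is unknown. This group tests that, although it cannot cover other high-dose effects.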